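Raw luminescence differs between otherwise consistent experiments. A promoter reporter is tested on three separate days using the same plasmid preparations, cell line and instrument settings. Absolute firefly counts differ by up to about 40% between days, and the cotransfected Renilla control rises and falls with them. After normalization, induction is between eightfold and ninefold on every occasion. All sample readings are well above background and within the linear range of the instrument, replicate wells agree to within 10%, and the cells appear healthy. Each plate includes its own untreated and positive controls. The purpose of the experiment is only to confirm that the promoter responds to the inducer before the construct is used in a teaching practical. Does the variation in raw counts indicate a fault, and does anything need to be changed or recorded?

No, this does not indicate a fault, and nothing needs changing. A 40% difference in raw counts between days is ordinary for transient transfection, reflecting small differences in transfection efficiency, cell number, and reagent age or temperature. Renilla is there to correct for that shared variation, and eightfold to ninefold induction on three separate days shows that the promoter responds reproducibly. The construct is ready for the practical.

Keep the raw firefly and Renilla readings, backgrounds and ratios, and report the mean induction and its spread with the three days as the independent replicates. Record the plasmid preparations, cell passage and seeding density, DNA amounts, inducer dose and timing, reagent lots and instrument settings. One sentence covers the variation: "Raw counts varied by up to about 40% between days, with Renilla varying in parallel, while normalized induction remained eightfold to ninefold."

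For the class, set aside aliquots of these same plasmid preparations, bring the assay reagents to room temperature, and have each group run its own untreated control. Tell students to compare fold induction, and expect more scatter in their hands. A few frozen aliquots of induced and untreated lysate, kept at -80°C, will rescue any group whose transfection fails, and your three runs would make a good handout example of why normalization is used.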